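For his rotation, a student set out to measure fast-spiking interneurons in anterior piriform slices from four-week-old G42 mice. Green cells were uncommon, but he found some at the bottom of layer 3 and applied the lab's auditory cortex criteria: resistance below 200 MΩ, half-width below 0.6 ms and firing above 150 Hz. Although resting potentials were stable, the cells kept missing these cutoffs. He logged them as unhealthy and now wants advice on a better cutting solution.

He should restore the rejected files before changing any solutions. His cutoffs assume that G42 marks the same neuron everywhere, yet scarce, deep labeling can signal a change of cell type. A typical piriform G42 cell sits near 450 MΩ, has a 1 ms half-width, adapts markedly and peaks around 70 Hz. It would fail all three criteria while perfectly healthy.

He should judge quality by seal, access and baseline stability, and use steps of 5–10 pA. The most useful next recording is a green neocortical cell in the same slice. If such cells are normally fast-spiking, his slicing and technique are unlikely to explain the difference.

Because the piriform figures have a narrow evidence base, he should also compare his cells with local PV-Cre cells under matching conditions. Parvalbumin staining will show how the green cells' density and depth compare with the wider population, and whether they express the protein, which remains unsettled. If his aim is still piriform fast-spiking interneurons, PV-Cre is the line to use.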